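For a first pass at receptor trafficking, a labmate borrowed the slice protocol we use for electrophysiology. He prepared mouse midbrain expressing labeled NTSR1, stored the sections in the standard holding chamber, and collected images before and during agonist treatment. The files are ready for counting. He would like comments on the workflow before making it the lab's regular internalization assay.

The change that matters most is to add a reversible antagonist while the sections recover. Tissue fit for recording can still have internalized much of its receptor, probably in response to peptide released at cutting. His starting images may thus contain excess puncta, with fewer surface receptors available to respond. I recommend this workflow.

1. Section at 250 μm and 4 °C in carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
2. Incubate in the same solution for 30 minutes at 33 °C, then store at room temperature. **Keep 1 μM SR48692 present throughout storage.** Including it during the warm incubation is sensible, though the best timing is untested.
3. At imaging, place one section in drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. Capture a baseline stack, add 10 μM PD149163, and repeat the stack every 15 minutes for an hour. This dose is effective even with some antagonist carried over.
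5. Count vesicle-sized puncta relative to that section's baseline, which will not be zero.
6. Before the next run, replace whatever touched agonist. Rinse whatever touched antagonist with 70% ethanol followed by water.

He should also image untreated sections and sections maintained in SR48692. Both should hold steady or decline slightly, with stimulated sections pulling away within 15–30 minutes. A sluggish response despite crisp membrane labeling calls for a longer washout.

The approach rests on limited, partly qualitative evidence, so he should measure its benefit by running agonist with and without pretreatment side by side. Remaining antagonist could bias potency, onset kinetics and low-dose responses. Any other receptor needs fresh validation, since delta opioid receptors, for example, require suppression of electrical activity by ion substitution instead.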